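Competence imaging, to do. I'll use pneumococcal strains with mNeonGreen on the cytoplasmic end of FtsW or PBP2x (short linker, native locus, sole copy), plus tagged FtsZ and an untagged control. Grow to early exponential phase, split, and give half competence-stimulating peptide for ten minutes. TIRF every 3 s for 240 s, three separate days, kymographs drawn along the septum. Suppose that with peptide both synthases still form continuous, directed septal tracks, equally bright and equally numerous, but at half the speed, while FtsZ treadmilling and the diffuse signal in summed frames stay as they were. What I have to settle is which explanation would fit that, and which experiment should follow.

A sloping kymograph track reports fluorophores moving together along the septum. In pneumococcus, directed movement of FtsW and PBP2x depends on peptidoglycan synthesis and is largely independent of FtsZ treadmilling, so the slope is a reasonable proxy for how fast engaged synthases work.

The tag could be clipped off, leaving free mNeonGreen that resembles diffusing protein in summed frames. Free fluorophore would add haze, however, and could neither form directed septal tracks nor halve their speed. Cleavage extensive enough to matter should also dim or deplete the tracks and raise the diffuse signal after peptide, and none of that occurs. An anti-mNeonGreen blot would be needed only to interpret the diffuse pool itself.

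A general slowdown from illumination or mounting is another possibility. The untreated half experiences the same imaging, though, and unchanged treadmilling argues against a broad loss of cell health. Nor is the slower motion likely to be a sampling artefact: at roughly 10 to 20 nm per second, complexes move only 30 to 60 nm per frame, yet travel a readily measurable distance over a track. If competence merely removed synthases or stopped a subset, there would be fewer, dimmer or stationary tracks, with the remainder moving normally.

The best fit is therefore that competence slows septal synthesis by FtsW–PBP2x complexes that remain assembled and processive, without acting through FtsZ dynamics. The leading candidate is ComM, the early competence protein that delays division, plausibly by reducing synthase activation. Reduced lipid II supply could also slow the tracks, so the images alone do not establish direct inhibition.

The next experiment is to repeat the imaging in a comM deletion, with and without peptide, and to induce comM ectopically without peptide. The deletion should also lack cbpD, with a matched cbpD control, because ComM protects competent cells from that lysin. Normal speed in the deletion and slowing on induction would show that ComM is necessary and sufficient, and a short fluorescent D-amino acid pulse should confirm reduced septal incorporation.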